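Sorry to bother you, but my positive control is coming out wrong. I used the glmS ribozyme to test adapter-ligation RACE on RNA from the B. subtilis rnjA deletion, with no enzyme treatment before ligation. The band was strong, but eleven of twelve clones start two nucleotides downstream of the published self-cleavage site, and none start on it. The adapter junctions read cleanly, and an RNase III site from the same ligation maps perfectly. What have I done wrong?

Your technique is probably fine, as this is the expected result for glmS in an rnjA deletion. The ribozyme leaves a 5′ hydroxyl, and T4 RNA ligase needs a 5′ monophosphate, so the true cleavage product was invisible to your assay. In this strain, an unidentified activity removes two nucleotides from that end and leaves a ligatable monophosphate, which is what you cloned. To see the original end, this control needs a kinase step.

Without RNase J1 the downstream fragment accumulates, so even a small trimmed fraction could give a strong band. A numbering or strain reference mismatch is much less likely, but check by locating the published site by its sequence. The clean junctions and correct RNase III site argue against a general ligation or mapping fault.

Here is what I'd do next:

1. Split the RNA into two portions of 1 to 2 µg. Treat one with 10 units of T4 PNK in its buffer plus 1 mM ATP for 30 minutes at 37 °C, and mock-treat the other. The supplied buffer often lacks ATP.
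2. Clean up both, then ligate and amplify as before, keeping the RNase III site as your control.
3. Sequence 12 to 20 clones from each, or the whole amplicons, since an agarose gel won't resolve two nucleotides.

The published end should appear only with PNK. Expect a mixture, because the shorter ends will still ligate.

If you still see only the shorter end, use primer extension beside a sequencing ladder, which detects ends whatever their phosphorylation and will show how much of the fragment is trimmed. You can also transcribe the ribozyme in vitro and cleave it with glucosamine-6-phosphate and magnesium. That product should ligate only after PNK, at the published position, which tests both the kinase step and your coordinates.

For routine RACE without pretreatment, the RNase III site is the better positive control, since its monophosphate ligates directly at the cut. If you map unknown sites in this strain, run them with and without PNK, because EndoA (MazF) products can also be trimmed, by two nucleotides or more. Don't assume the same offset for other hydroxyl ends or in wild type.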